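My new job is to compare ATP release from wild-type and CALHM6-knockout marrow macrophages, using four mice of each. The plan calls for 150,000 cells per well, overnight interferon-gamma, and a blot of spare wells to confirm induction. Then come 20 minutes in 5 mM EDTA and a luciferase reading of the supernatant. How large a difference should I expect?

What will I actually know before that reading? Only that the protein has been built. Between building and working lies a trip through the cell, and if that stalls, the assay reports inactivity however capable the protein is. There's a fluorescent NADPH sensor like that. With a long linker it works in a tube and glows in the cytosol, but won't accumulate in mitochondria despite a proper targeting peptide. The reason is unknown, so I can borrow only the warning.

My destination is the outer face of the cell, and tagged CALHM6 is mostly intracellular, moving to contact sites on activation. EDTA would probably be acting on a surface with few channels. I could end up with a handsome band, matching ATP values and the false belief that CALHM6 is irrelevant.

So I expect essentially no difference. Stripping calcium briefly works for CALHM1, but it doesn't for CALHM6, even after interferon. I'll propose starting with resting cells in normal DMEM, adding 50 µg/ml poly(I:C) and 100 ng/ml LPS, and collecting after three hours without a wash. All wells, including unstimulated controls, get 1 mM ARL 67156 throughout so that the ATP survives. Then I'd expect CALHM6-dependent release on the order of 10 nM, depending on volume.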